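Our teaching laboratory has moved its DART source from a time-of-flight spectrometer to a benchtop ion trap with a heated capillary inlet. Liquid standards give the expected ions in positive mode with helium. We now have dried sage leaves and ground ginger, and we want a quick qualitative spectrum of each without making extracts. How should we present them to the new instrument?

Start with how the signal arises. Hot gas releases molecules from a surface, and they are ionised and swept into the inlet. Only vapour needs to travel.

That same gas also moves solids. Ginger powder obviously blows away, but sage held in forceps can scorch and shed too. Fragments lodged in a warm inlet keep releasing compounds, so each spectrum becomes the present sample plus earlier deposits. Changing the analyser alters none of this.

We therefore need a barrier that retains solids and passes vapour, which porous paper does. Wearing gloves, fold a 7 cm cellulose filter disc in half twice. Put 10 mg of sage or 20 mg of ginger in the cone's tip, clamp it shut, and fix the tip on the gas axis in a 3 cm gap. With helium at 3 L/min, try 30 seconds at 350 °C for leaf or 200 °C for powder.

A barrier can weaken minor ions, and experience comes from one instrument. On your trap, check that targets exceed a signal-to-noise ratio of 3 in triplicate and that empty cones run afterwards stay clean.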